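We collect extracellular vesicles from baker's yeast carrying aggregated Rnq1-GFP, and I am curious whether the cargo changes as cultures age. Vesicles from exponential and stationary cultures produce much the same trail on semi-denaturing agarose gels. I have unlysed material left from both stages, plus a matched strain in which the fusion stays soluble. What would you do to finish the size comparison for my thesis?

Overlaying agarose profiles is the customary comparison, but it shows only what withstands SDS and can hardly distinguish a dimer from a tetramer. Your two stages could still differ considerably at that scale.

Put the unlysed vesicles into PBS at equal Rnq1-GFP content. Expose them to fresh 0.005% glutaraldehyde for 15 minutes at 37°C, then add 1 µL of 1 M Tris-HCl, pH 8, to each 15 µL reaction. Only now should SDS go in. Separate on a 4–12% Bis-Tris gel and blot its full length for GFP. Using several independent cultures, measure how each lane's signal divides among monomer, distinct oligomer bands, and heavier material.

Harvest vesicles from your soluble strain at both stages too, and cross-link them beside its lysate. They may produce a diffuse smear that the lysate lacks, possibly because their cargo is tightly packed. A similar smear in your samples would therefore not demonstrate aggregation.

The dose is borrowed from another protein, so try a short dilution series and keep one that reveals oligomers while leaving soluble lysate monomeric.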